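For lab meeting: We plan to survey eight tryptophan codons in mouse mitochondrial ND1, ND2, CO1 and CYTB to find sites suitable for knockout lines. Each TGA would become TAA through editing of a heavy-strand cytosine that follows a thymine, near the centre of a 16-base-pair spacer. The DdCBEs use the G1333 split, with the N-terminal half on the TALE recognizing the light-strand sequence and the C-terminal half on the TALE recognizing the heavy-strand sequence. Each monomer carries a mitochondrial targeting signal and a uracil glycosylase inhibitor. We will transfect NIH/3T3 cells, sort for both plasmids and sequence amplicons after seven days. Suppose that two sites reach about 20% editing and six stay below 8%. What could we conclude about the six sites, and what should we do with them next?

Would low editing mean that these six sites are unsuitable? It would show that one editor design performed poorly at each, so I need to separate the site from the design.

Could the chemistry be wrong? All four genes have their coding sequence on the light strand. Opposite TGA, the heavy strand reads TCA, so editing that cytosine gives TAA and uses the context DddA prefers. All eight sites share this advantage.

Could delivery be failing? Sorting for both plasmids and obtaining two successes argue against a general fault in transfection, import or uracil protection, although individual TALEs might express or bind poorly.

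Could selection be removing edited cells? I doubt it explains much, because truncating mitochondrial mutations usually impair respiration only at far higher heteroplasmy.

What, then, has never been varied? Every pair has the same split in the same orientation. Which TALE carries which half affects how the reassembled deaminase sits on the helix, and therefore which strand and positions it reaches. A central cytosine is a sensible starting point, but does not guarantee access. Nor do two successes validate that orientation elsewhere, since a shift of one or two bases rotates the target appreciably.

What is the cheapest test of that possibility? Exchanging the halves between the existing TALEs requires no new binding arrays. Redesigning the TALEs or moving to G1397 could also help, but costs more or changes more at once.

I would therefore record the six sites as unresolved and retest them with the C-terminal half on the light-strand TALE and the N-terminal half on the heavy-strand TALE. I would run the original pairs alongside, including one successful pair, and score bystander edits across each spacer. I am confident that the present result cannot rule these sites out, and moderately confident that the swap will improve at least one, though I would not expect it to rescue all six.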